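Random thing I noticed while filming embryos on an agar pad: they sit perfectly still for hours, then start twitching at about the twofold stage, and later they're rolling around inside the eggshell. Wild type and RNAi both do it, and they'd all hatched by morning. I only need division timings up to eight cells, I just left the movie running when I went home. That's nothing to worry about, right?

Right, that's normal development. The body wall muscles start contracting at around the 1.75-fold to twofold stage, and the twitching becomes coordinated rolling as the embryo elongates. It begins hours after the eight-cell stage, so it can't affect your division timings.

Hatching by morning is also a good sign that your mount and illumination were gentle, and is worth recording as a viability check. It doesn't tell you whether the RNAi worked, which only calls for a second look if you expected that knockdown to kill embryos. Otherwise, go ahead and score your divisions.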